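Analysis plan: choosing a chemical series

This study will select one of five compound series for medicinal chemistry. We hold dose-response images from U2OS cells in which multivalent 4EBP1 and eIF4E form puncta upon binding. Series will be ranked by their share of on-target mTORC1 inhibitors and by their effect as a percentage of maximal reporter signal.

Rankings will be normalized to 4EBP1 with alanine at every serine and threonine, with the less established RAIP-to-alanine mutant as backup. T37A/T46A/S65A/T70A will determine neither normalization nor exclusions, because mTORC1 inhibition still increases its puncta. Using it would inflate efficacy and penalize on-target series. Compounds active in both that line and wild type will proceed to endogenous phospho-S6K and phospho-4EBP1 blots. Since reports vary between labs, we will first measure each mutant's Torin1 response at matched expression, requiring our standard to score equally high under vehicle.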